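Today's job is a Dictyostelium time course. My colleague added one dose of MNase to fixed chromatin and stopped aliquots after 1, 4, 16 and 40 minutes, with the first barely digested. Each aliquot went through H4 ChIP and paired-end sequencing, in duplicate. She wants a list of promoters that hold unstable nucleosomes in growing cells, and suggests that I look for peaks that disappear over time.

Time stands in for dose here, but the enzyme still cuts inside fragile particles very early. At one minute they may already be too short to make a nucleosome-sized peak. An all-size track would bury them, since short fragments may be only a few percent of that library.

1. I'll disable filters that discard short inserts and split each sample into under 140 bp and 140–200 bp, checking that the boundary sits just below the mononucleosome peak.

2. I'll pool consistent replicates within time points and scale each size class to its own total as counts per million (CPM). This is what makes the scarce short signal visible. Spike-ins are unnecessary.

3. I'll calculate depth as fragments × repeat length (about 170 bp) / mappable genome size, aiming above 240 overall and 1.3 for one-minute short fragments.

4. I'll call candidates from the one-minute short track, my primary profile, and ordinary nucleosomes from the longer class pooled across times.

5. I'll keep candidates with at least five fragments that either overlap no ordinary nucleosome or have at least fourfold more short than long CPM at one minute. That excludes debris from merely accessible nucleosomes.

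6. I'll regress log2(short CPM + pseudocount) on log2(minutes), with the median of sample medians as the pseudocount, then remove the slopes' GC trend by LOESS with span 0.1.

7. I'll plot score against rank, scale both axes to one, and call the low tail fragile until the smoothed slope first falls below one. Promoters qualify with a call within 200 bp upstream of the start site.

Using time is my adaptation, so I must verify an early short-fragment peak inside the mononucleosomal trough, with late short fragments instead mirroring the ordinary array. H4 ChIP ties the signal to histones, but cannot separate unwrapped nucleosomes from hexasomes. Missing calls won't prove depletion.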